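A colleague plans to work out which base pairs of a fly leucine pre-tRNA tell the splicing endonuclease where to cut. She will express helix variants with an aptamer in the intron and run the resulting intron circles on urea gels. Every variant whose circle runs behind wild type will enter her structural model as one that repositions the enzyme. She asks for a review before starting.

Every cut position in this model would come from gel mobility alone. In a tagged fly leucine reporter, extending the anticodon-intron helix slows the circle while the junction stays the same, for reasons unknown. Her model could therefore explain cuts that never moved.

She should predict each circle's length, reverse transcribe, amplify wild-type and variant junctions with divergent primers, and align the sequences to their own precursors. If there are doublets, each band needs testing before she assigns both one junction. Admit a variant as repositioning the cut only when its sequence shows altered boundaries.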